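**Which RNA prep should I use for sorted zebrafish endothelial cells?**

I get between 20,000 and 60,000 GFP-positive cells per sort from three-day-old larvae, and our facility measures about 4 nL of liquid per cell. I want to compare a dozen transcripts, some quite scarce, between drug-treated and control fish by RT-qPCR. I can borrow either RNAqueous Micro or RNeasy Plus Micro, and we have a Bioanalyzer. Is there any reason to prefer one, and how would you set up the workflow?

**Best answer**

Pass your lysate through the gDNA Eliminator column of RNeasy Plus Micro. The kits give similar yields and integrity scores, but they differ in leftover genomic DNA, which can make scarce transcripts look more abundant. The column by itself takes out almost all of it at low input. RNAqueous sounds safer because it comes with DNase, yet it tends to leave more, and another digest may not finish the job.

Here is the whole workflow.

1. Collect straight into lysis buffer to protect the RNA and avoid pelleting losses. Your cell limit is the buffer volume divided by the volume per cell, so 350 µL at 4 nL takes 87,500 cells. Use more buffer for bigger sorts.

2. At your usual cell number, do roughly five trial extractions with the Eliminator and five that skip it. Divide each eluate, and give one half a heat-labile double-strand-specific DNase such as Heat&Run, which requires no cleanup.

3. Put 2 ng of each RNA directly into qPCR, with no reverse transcription, and include no-template wells. Assay a reference gene using primers that amplify genomic DNA, and also a multicopy repeat. Do not skip the repeat, because it detects DNA when the gene reads blank. Within an assay, the fraction left is about 2^(Cq untreated − Cq treated).

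4. If you see just a faint repeat signal, you have traces and may omit the digest. If the gene comes up too, digest and recheck.

5. Measure yield and integrity on a high-sensitivity chip, aiming for a score of 8 or more. That score mostly describes ribosomal RNA, so also assay both ends of one transcript in oligo-dT-primed cDNA. Look for Cq(5′) − Cq(3′) of about one cycle or less, depending on the assay.

The kit preference has a slim basis in whole embryos, so let your own pilot decide. Redo it if you change tissue or input, since the column can saturate.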